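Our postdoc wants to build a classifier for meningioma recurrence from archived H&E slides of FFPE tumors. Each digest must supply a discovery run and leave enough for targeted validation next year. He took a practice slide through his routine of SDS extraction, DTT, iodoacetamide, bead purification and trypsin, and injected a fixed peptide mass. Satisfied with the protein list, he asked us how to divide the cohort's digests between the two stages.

Alkylating reduced lysate before purification is routine, but H&E samples may then deliver only a fifth of their peptides, leaving nothing for validation. A fixed-mass injection masks this. He should purify first, which restores near-normal yield, probably by removing eosin. That means binding to SP3 beads in 70% acetonitrile, washing with 70% ethanol twice and acetonitrile once, and afterward reducing, alkylating and digesting in ammonium bicarbonate. As supporting data are sparse, he should quantify peptides from spare stained and unstained sections prepared each way, then size the aliquots from the corrected yield.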